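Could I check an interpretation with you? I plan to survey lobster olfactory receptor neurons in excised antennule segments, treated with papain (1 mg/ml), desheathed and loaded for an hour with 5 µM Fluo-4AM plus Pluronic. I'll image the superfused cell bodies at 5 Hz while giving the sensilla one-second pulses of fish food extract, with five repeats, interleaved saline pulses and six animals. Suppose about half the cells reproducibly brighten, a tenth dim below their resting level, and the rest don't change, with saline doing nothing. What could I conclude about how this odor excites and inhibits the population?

I'll follow the signal from the sensilla inward. Odor changes the receptor current in the dendrites, that changes firing, and firing admits calcium to the soma through voltage-gated channels. Fluo-4 then reports the balance of entry and clearance. Many lobster receptor neurons fire spontaneously and can be hyperpolarized by odorants, so there is a maintained calcium level that inhibition can lower.

My main concern is what gets lost between spikes and fluorescence. Calcium accumulates and clears slowly, so at 5 Hz I would blur brief peaks, bursts and short pauses. That matters for latency or firing pattern, but to overturn this survey it would have to reverse the apparent sign in many cells. Smoothing generally preserves the direction of a sustained change, although a biphasic response may show only its dominant phase. The likelier loss is that an already silent cell has little room to dim and gets counted as unchanged.

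Could the light fall without calcium falling? Bleaching and dye leakage cause drift, which would not lock to five odor pulses while sparing saline. Movement from delivery should also appear with saline, and the extract goes to the sensilla while the somata are superfused separately, making an optical effect unlikely. Papain or poor loading could leave some cells unresponsive, but would hardly create repeatable responses in both directions. A final high-potassium pulse would show which unchanged cells can still report calcium.

I would conclude that this extract, at this concentration, excites about half of the imaged neurons and inhibits about a tenth, so excitation predominates but the population carries opposing signals. Both fractions are detection limited, especially the inhibited one, and the remainder have no detectable response. Because the extract is a mixture, each response is the net effect of its components. Loose-patch recordings from a few cells would translate fluorescence into firing rates, but the basic interpretation stands.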